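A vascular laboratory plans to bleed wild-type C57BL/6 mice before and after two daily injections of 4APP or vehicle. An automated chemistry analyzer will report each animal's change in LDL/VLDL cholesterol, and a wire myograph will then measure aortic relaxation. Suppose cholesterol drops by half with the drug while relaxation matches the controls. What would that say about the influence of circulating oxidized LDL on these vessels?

Start from what a volume of plasma contains. Let C be its LDL concentration and x the oxidation per unit of LDL. Total oxidized LDL is T = C × x, so:

T(drug) / T(vehicle) = [C(drug) / C(vehicle)] × [x(drug) / x(vehicle)]

The analyzer approximates only the first bracket. Reading it as the whole answer assumes that the second equals one. Yet in wild-type C57BL/6 mice, the 4APP course that halves LDL/VLDL cholesterol yields isolated LDL with almost double the lipid oxidation per unit of protein. The product is close to one, so by inference the total stays about where it was. Baseline bleeds cannot repair this, because neither cholesterol reading contains x.

The measurement to try first is one that responds to both factors.

1. Collect plasma from both arms with antioxidant protection, to limit oxidation during handling.
2. Take the same volume from every sample. Matching inputs by cholesterol or LDL protein would cancel C.
3. Find a dilution that places the samples in the assay's linear range, and apply it to all of them. This is essential, since a saturated capture surface holds the same number of particles whatever their concentration and reports only x.
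4. Capture apolipoprotein B (apoB), the protein of LDL, and detect oxidized phospholipids with the E06 antibody.
5. Express the signal per volume of plasma. Dividing by apoB would again leave only x.
6. Calculate the drug-to-vehicle ratio for this signal and for LDL/VLDL cholesterol.

This proposed check has no validated cutoff, so read the two ratios against each other. If the oxidized LDL signal has dropped clearly less, the analyzer is overstating depletion. Unchanged relaxation in mice that kept their oxidized LDL cannot show that it is unimportant. Leave oxidized LDL among the candidates, and run the plasma comparison before interpreting the myograph traces.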